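In isolated mouse extensor digitorum longus (EDL) muscle, passive stretch activates mTOR signaling without detectably increasing protein synthesis when the bath is Krebs-Henseleit buffer, even with 25 mM glucose and 1× MEM amino acids. In high-glucose DMEM, the same stretch increases both. Because p70S6K Thr389 phosphorylation, a marker of mTOR activity, rises in either medium, a convincing western blot does not show that your setup will reveal a synthesis response. You could wrongly conclude that stretch cannot raise synthesis.

**What should I do to measure stretch-induced synthesis?**

Use high-glucose DMEM at 37 °C with 95% O₂ and 5% CO₂, and replace it every 30 minutes. Measure synthesis directly by incorporation of a tracer such as ³H-phenylalanine, with unstretched controls in the same medium. If you also need signaling data, collect them in DMEM too.

**Why would the medium matter?**

The cause is unknown. One untested explanation is that the buffer lacks something DMEM supplies. Alternatively, stretch may raise synthesis in both media, with the rise in buffer hidden by noise or batch variation. DMEM works in either case.

**What if I want to keep my current medium?**

Check it if phosphorylation is your only evidence. In several mice, stretch one isolated EDL, rest the other, and measure incorporation. Run DMEM pairs alongside as positive controls, matching total phenylalanine and tracer.

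If synthesis clearly rises in your medium, keep it. If it clearly rises only in DMEM, switch and repeat your signaling controls there. That identifies a usable medium, although a small pilot can miss a real rise in yours. If neither responds, the pilot is inconclusive, so check stretch, viability, labeling and sample size.

**How far does this hold?**

The pattern is established in one setup, using EDL from young male mice, with synthesis measured 60 to 90 minutes into intermittent 15% passive stretch. For other muscles, animals, time points or active contractions, confirm the response by measuring incorporation, whichever medium you choose.

**When is buffer the right choice?**

Supplemented buffer is adequate for using Thr389 phosphorylation to ask whether stretch activates mTOR or whether an inhibitor blocks that signaling. Keep it also if it already gives you a reproducible rise in directly measured synthesis. Otherwise, when stretch-induced synthesis is your endpoint, use high-glucose DMEM.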